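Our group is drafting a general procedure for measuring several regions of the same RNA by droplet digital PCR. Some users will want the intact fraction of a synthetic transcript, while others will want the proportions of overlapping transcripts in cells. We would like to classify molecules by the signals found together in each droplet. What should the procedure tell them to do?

Give them two starting points and one compulsory validation, because partial patterns can come from intact RNA in both one-step and two-step workflows.

For two regions on purified synthetic RNA, specify one-step with Poisson correction. It can approach electrophoresis even near 9 kb, where cDNA primed in a tube with hexamers or oligo(dT) can lose half or more of the intact count.

For cellular forms spanning up to about 3 kb, specify DNase-treated RNA with an integrity number above 9, SuperScript IV and a lone gene-specific primer 3′ of all targets. Partition that cDNA below 20% occupancy. Support for this comes from one transcript family in liver material on Bio-Rad equipment, without a direct comparison of methods.

For unknown reasons, laboratories don't all get the same results. Require dilute replicates of a nearly intact synthetic standard with true target spacing, plus a no-reverse-transcriptase control. When corrected integrity is much lower than electrophoresis indicates, users should reassess the standard, then switch workflow or priming and retest. Approve each assay once the two values agree.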